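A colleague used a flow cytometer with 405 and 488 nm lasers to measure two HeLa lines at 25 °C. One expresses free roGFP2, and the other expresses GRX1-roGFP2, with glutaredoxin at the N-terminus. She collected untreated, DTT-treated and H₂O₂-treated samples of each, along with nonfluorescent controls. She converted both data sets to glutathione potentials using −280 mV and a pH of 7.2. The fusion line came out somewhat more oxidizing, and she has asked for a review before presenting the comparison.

Her controls are suitable, but the shared midpoint could account for the difference. Free roGFP2 has a midpoint near −278 mV, while the fusion's is near −290 mV. At the same true potential, the fusion is therefore more oxidized, and a common constant makes its cells look roughly 10 mV more oxidizing.

It is natural to object that glutaredoxin is only a catalyst. Attaching it also alters the sensor protein, however, and that can alter disulfide stability whichever instrument reads the signal. She should redo the analysis as follows.

1. Subtract the nonfluorescent control from each channel and calculate the 405/488 ratio, R.
2. For each line, take Rred from the DTT sample and Rox from the H₂O₂ sample. Calculate k as the oxidized 488 nm intensity divided by the reduced one, at identical cytometer settings.
3. Calculate the oxidized fraction, OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].
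4. Establish each construct's midpoint. The shift has had little independent confirmation, so it is best to titrate both purified proteins together. Equilibrate them for 2–3 hours in degassed reduced/oxidized DTT buffers at pH 7.0, using −323 mV as the standard potential. Measure new endpoints and k in vitro, then fit E = E°′ + 12.85 ln[OxD/(1 − OxD)]. Without purified protein, she should adopt −278 mV for the free sensor and −290 mV for the fusion.
5. Put each line's OxD and its own midpoint into that equation, then subtract 59.16 × (pH − 7), which is 11.8 mV here.
6. Flag samples outside roughly 10–90% oxidation, and confirm them with a sensor of overlapping range, using that sensor's midpoint.
7. State both midpoints and the pH on the slide.

Treatment differences within either line will stay the same because the offset cancels. Only a gap between the lines that survives recalculation calls for a biological explanation.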